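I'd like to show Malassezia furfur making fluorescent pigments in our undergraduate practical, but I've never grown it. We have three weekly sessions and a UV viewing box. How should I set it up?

Grow it on a lipid agar with tryptophan as the sole nitrogen source, which triggers brown pigments and fluorescent indoles. Order a known pigment-producing strain and do a trial run a month or more ahead, because strains vary.

Maintain it on modified Dixon agar at 30 to 32 °C, as it won't grow without lipid. For a litre of pigment medium, autoclave 20 g agar and 30 ml Tween 80 in water, cool to about 50 °C, and add filter-sterilised L-tryptophan to about 3 g per litre. It dissolves slowly, so reserve 300 ml of the water for it. Some strains pigment poorly on Tween 80 agar, so if your trial grows but stays pale, try modified Dixon agar with tryptophan replacing the peptone, checking its background colour and glow on an uninoculated plate.

- In week one, students swab a heavy inoculum from three to four day old cultures onto pigment agar and a Dixon comparison plate. Incubate these loosely bagged in the dark at 30 to 32 °C, with an uninoculated pigment plate.
- In week two, they record browning and compare fluorescence at 365 nm. Many plastic lids glow or block UV, so test yours first.
- In week three, they extract chopped agar with ethyl acetate in a fume hood and run silica TLC in toluene, ethyl formate and formic acid (10:5:3). This reveals several differently coloured fluorescent bands.

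If solvents are impractical, just photograph the plates again in week three. Keep your own set, started two weeks earlier, as a backup. It is a skin commensal but an opportunistic pathogen, so check local containment rules and autoclave the waste.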